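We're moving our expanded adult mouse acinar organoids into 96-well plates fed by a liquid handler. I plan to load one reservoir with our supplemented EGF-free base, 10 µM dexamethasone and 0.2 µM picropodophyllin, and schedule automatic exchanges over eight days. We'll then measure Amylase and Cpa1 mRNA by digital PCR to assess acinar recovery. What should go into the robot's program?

Program a complete exchange on day 4 from a second reservoir holding the same base, nicotinamide included, without dexamethasone or picropodophyllin. With a single reservoir, the organoids would see both drugs throughout and miss the strong enzyme transcript increase that follows their removal. Avoid top-ups or half-volume exchanges at this step, since they leave drug behind, and use clean tips. Keep your Amylase and Cpa1 readout on day 8, and point every feed from day 4 onward to the second reservoir.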